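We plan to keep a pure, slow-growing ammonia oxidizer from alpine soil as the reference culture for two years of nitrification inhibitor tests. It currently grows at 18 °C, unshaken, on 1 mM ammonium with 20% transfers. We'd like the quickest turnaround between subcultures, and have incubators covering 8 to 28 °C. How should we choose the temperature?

Whatever you choose must work for dozens of generations, so the test has to reveal delayed costs. Warmth speeds metabolism immediately, whereas its harm can take several divisions to surface, probably because damage accumulates.

One of your batches spans only about 2.3 doublings. Picking its winner could give you a reference culture that weakens from test to test, confounding comparisons between inhibitors. Cold-adapted ammonia oxidizers can lead initially at an unsustainable temperature and still be losing pace after two passages.

Start triplicates 2–3 °C apart around and above 18 °C. Take the front-runner, the adjacent temperatures and an 18 °C control through three or more passages, transferring 20% at 600–700 µM nitrite. Compare exponential slopes of ln(nitrite) and final nitrite, eliminating temperatures where either keeps declining against the control. Budget about a year if you include the coldest incubators, and adopt the fastest temperature that stays steady.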